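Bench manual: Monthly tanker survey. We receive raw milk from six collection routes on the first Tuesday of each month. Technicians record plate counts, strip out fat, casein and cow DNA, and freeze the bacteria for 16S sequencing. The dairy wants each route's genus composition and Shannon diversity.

1. Incubate tanker pellets with mutanolysin plus lysozyme, followed by proteinase K, allowing half an hour per stage. Strong beating by itself amplifies well but tends to understate Staphylococcus, Streptococcus and Shannon diversity.
2. Bead-beat afterwards. Extra force can mislead, so select between low and high intensity by fidelity to a known whole-cell mock community containing staphylococci, streptococci, Gram-negatives and Corynebacterium.
3. Process one route's milk in replicate, with and without enzymes, because published experience is divided. Retain digestion if profiles differ beyond replicate noise.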